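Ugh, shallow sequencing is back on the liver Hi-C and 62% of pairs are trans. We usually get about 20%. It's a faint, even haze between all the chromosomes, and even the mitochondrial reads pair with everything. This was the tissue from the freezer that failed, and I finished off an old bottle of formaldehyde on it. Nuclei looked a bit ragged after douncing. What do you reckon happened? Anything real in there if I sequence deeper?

That looks like random ligation from broken nuclei. Mitochondrial DNA shouldn't touch chromosomes, so lots of those pairs plus an even haze means fragments were mixing freely.

My first suspect is the thaw, given the ragged nuclei. Old formaldehyde could have compounded it by underfixing, and hard douncing would finish off fragile tissue.

There is probably some real signal. Random pairs are about 95% trans, so going from 20% to 62% implies that a little over half the library is noise. Compartments and strong TAD boundaries may survive, but you'd need at least twice the usual depth, and I wouldn't trust weak loops, trans contacts or comparisons with good libraries. Check your shallow data for cis decay and a compartment eigenvector at 1 Mb resembling a good liver library. Even if both hold, I'd only sequence deeper if the sample is irreplaceable and duplicates are low.

Otherwise, remake it from properly stored liver. Pulverise it frozen, fix straight away in fresh 2% methanol-free formaldehyde for 10 minutes at room temperature, quench, then dounce gently. Check that the nuclei are intact before digestion.

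Run a piece from the failed freezer alongside and sequence a couple of million pairs each. If both recover, it was the fixation or handling. If only that piece stays hazy, write off that tissue for Hi-C.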